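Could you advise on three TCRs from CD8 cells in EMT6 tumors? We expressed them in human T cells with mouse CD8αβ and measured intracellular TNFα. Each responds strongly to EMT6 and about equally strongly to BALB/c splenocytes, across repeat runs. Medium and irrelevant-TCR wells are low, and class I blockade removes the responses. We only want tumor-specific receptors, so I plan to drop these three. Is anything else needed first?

Recognition of normal cells can leave TNFα near background while CD107a is clearly positive, probably because degranulation needs less stimulation. That matters when a receptor is about to be cleared on a negative TNFα result. Your splenocyte responses are already strong, reproducible and class I-dependent, so there is no hidden response to uncover. Either marker is enough to establish self-reactivity, and adding CD107a would not change your decision. Record the three as self-reactive and drop them as planned.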